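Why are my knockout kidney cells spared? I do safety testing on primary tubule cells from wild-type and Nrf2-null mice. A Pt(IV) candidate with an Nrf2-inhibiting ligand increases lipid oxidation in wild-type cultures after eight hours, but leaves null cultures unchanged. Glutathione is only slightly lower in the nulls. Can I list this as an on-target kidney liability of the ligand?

That label is premature. Your candidate has to be reduced before either payload is freed, and Nrf2-null cells may do this slowly because they can import less cystine. Nearly normal glutathione is no reassurance, since some Pt(IV) reduction relies on protein cysteines. A high starting signal or a working RSL3 control would not resolve it either.

Expose both genotypes to vehicle and equivalent doses of candidate, cisplatin, ligand and the two free agents together. Cisplatin needs no reduction, so if it oxidizes lipids in null cells, suspect that the candidate is failing to enter or activate.

Then settle it directly. Measure cellular platinum for entry, and use LC-MS to follow intact candidate and free ligand. Go well beyond eight hours and follow viability too, because apparently spared cells may be injured later. Equal entry with less release means impaired activation. Equal entry and release, given assay headroom, support Nrf2 dependence.

Findings are mixed across labs and may not transfer to tubule cells, so let those measurements decide for your cultures.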